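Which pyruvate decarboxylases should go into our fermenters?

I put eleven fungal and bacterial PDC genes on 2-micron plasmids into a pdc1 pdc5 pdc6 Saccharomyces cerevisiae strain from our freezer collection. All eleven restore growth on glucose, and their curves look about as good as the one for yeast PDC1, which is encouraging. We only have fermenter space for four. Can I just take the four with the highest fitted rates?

Not until you know how your PDC1 control compares with wild-type yeast. When such varied enzymes all match it, something else in the strain may be setting the pace, and your top four could be random. Look up its history, especially any repeated Cre-loxP marker recycling.

Run the wild-type parent, empty vector and PDC1 rescue in one glucose medium. Fit the exponential slopes of ln(OD) over time and take rescue divided by wild type. As loose guides, two thirds can be workable with multicopy plasmids, whereas one third plus your clustering is a warning. The evidence behind those figures is thin, so also check in extracts whether your tied enzymes differ in activity.

If the rescue is far too slow, make a fresh host with Cas9, preferably from your fermentation strain. Remove PDC5 and PDC6 first and PDC1 last, leaving THI3 intact. Maintain it on ethanol and glycerol, and cure the guide plasmids.

Then redo the controls and all eleven genes. Choose your four using those rates together with product yield and by-products.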